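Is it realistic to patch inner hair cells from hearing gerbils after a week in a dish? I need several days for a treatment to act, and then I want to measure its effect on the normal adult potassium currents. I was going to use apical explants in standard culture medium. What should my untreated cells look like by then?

Yes, they are recordable for eight days or longer, but they will look immature. Millimolar calcium suppresses the resting transducer current that keeps them adult. Fast BK current fades out by approximately day 5, leaving slow outward current, while the inward rectifier I_K1 reappears (about 100 pA at day 8). To keep more BK, reduce free calcium to 40 µM with around 2.2 mM HEDTA, adjusted for your medium. The numbers are only guides, so check the current 0.7–1 ms into a step from −84 to −25 mV in both fresh and untreated cultured cells.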